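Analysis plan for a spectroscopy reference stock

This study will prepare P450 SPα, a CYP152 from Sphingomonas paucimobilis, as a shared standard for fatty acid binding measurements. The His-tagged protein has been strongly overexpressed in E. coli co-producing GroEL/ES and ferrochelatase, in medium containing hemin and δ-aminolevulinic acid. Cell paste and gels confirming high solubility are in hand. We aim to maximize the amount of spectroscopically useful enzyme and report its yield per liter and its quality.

The clarified lysate will be incubated with hemin for 16 hours before any chromatography. Supplemented cultures can leave around half of an overproduced CYP152 without its cofactor, a deficit that neither a gel nor a protein assay reveals. Much of this apoprotein accepts heme after lysis, so we expect the added day to give approximately 75% occupancy and 1.5 times as much holoenzyme.

Cells will be lysed at pH 8.0 in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole. Following centrifugation, polyethylenimine will be added to 0.1% (v/v) and the precipitated nucleic acids spun out. We will assay total protein and set aside a control aliquot for direct purification.

The hemin dose in milligrams will be total protein in milligrams multiplied by 0.02. Following ordinary practice, hemin will be freshly dissolved in minimal dilute NaOH and added slowly with stirring, the pH checked, and the incubation run in darkness at 4 °C with gentle mixing.

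After incubation, the lysate will be centrifuged and applied to Ni-NTA, with a 50 mM imidazole wash and 250 mM elution. Desalting into 50 mem sodium phosphate and 300 mM NaCl, pH 7.5, will complete the removal of excess hemin. No second loading is planned, because occupancy plateaus.

We will report occupancy as the molar ratio of pyridine hemochromagen heme to Bradford enzyme. Holoenzyme yield will be occupancy multiplied by purified protein mass per liter of culture. Spectra should show maxima near 415-416, 536 and 571 nm. Since the heme assay includes hemin bound outside the active site, acceptance will also require a fatty acid-induced shift toward 390 nm and a measurement of turnover per heme.

Support for these conditions is narrow, and equal activity per heme after loading is unproven. The control's occupancy and activity will determine whether later batches receive the treatment. If it is already well loaded, the incubation will be dropped.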